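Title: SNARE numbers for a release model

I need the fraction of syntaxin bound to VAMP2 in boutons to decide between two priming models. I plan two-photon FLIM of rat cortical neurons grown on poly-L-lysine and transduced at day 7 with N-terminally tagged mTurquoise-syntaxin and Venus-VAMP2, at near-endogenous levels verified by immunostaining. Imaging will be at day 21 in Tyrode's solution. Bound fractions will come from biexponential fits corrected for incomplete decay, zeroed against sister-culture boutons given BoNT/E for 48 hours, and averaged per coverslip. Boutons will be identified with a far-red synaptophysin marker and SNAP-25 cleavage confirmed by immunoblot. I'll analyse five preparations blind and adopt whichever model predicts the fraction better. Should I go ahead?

Because the models will be judged against an absolute number, we need to trust both the zero and the scale. Incomplete decay is corrected, boutons are independently marked, and near-endogenous expression limits overexpression artefacts. N-terminal tags suit priming because zippering starts at that end, although syntaxin's Habc domain adds distance and may weaken transfer.

Now take the zero. BoNT/E is a familiar way to silence release, and motor terminals survive it and recover. We are assuming that cultured cortical neurons likewise remain intact, only without complexes. But these neurons also need SNAP-25 for membrane recycling and survival, so extensive cleavage for 48 hours risks degeneration. Sick boutons can have altered protein density, pH and autofluorescence, all of which affect the fit. The immunoblot would confirm cleavage regardless, and synaptophysin puncta can persist in damaged axons.

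Even healthy treated boutons might not be at zero. BoNT/E removes only the last 26 residues of SNAP-25, so N-terminal partial assembly may remain possible. Our tags would report exactly that state, and subtracting it could erase part of what we want to measure.

Then consider the scale. The short-lifetime amplitude counts donors beside a fluorescent Venus, but these neurons still make their own VAMP2. If tagged and native copies are equally abundant, roughly half the bound donors will have an invisible partner, and incomplete Venus maturation hides more. That twofold error could easily select the wrong model.

I would go ahead only with two changes. We should replace the toxin zero with untreated boutons expressing a vesicle-targeted, assembly-defective Venus-VAMP2 at matched density, which retains the crowding background. We should also correct for the share of VAMP2 carrying fluorescent Venus, choosing a model only if the preference survives that uncertainty. I am very sure about the dilution risk, and fairly sure the toxin baseline is unsafe.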